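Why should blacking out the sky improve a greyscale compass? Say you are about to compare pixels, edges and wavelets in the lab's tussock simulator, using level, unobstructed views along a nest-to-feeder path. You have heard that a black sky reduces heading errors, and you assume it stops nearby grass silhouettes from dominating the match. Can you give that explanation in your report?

1. Zero the sky in stored and current views. At 1°/px, this lifts greyscale from roughly last place to matching Canny and beating wavelets.
2. Present your explanation as a possibility. Nearby silhouettes do shift most with displacement, but the thresholding that removes sky may instead help by changing contrast across the scene.
3. Report raw and zeroed pixels together, because raw pixels alone flatter feature extraction.
4. Credit an encoding only when it beats the better pixel version at the same resolution and under the same conditions.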